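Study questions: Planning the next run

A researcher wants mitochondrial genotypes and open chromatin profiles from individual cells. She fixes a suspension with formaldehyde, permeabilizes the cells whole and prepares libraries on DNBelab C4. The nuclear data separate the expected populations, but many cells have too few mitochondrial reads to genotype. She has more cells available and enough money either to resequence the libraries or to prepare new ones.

**1. How should she spend the money?**

She should make new libraries, fixing washed cells for 10 minutes on ice in 1 mL of prechilled absolute methanol. A cold PBS wash, permeabilization in 0.1% NP-40 buffer and three further washes precede tagmentation. Mitochondrial fragments can rise from a small minority to around half the library or more, with stronger transcription start site enrichment.

**2. Why are deeper sequencing and less formaldehyde weaker first choices?**

Formaldehyde suits 10x but recovers mitochondrial DNA poorly on C4. The suspected reason is that proteins crosslinked to DNA block the polymerase in the droplets. Extra reads cannot recover molecules that never amplified. Lighter fixation still creates crosslinks and has no established benefit here, whereas methanol creates none.

**3. What should she verify before scaling up?**

The mechanism is unproven and experience covers few cell types, so she needs a small trial. It should confirm adequate mitochondrial depth, several thousand unique nuclear fragments per cell, and peaks resembling those from ordinary nuclei. A human–mouse mixture should show mitochondrial contamination below 1%.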